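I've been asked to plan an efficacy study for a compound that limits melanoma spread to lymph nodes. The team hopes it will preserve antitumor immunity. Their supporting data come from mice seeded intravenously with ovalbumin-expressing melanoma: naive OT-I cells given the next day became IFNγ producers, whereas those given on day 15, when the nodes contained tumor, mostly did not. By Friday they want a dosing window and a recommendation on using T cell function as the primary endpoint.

The endpoint makes sense only if an established tumor with clean nodes primes well, and our data don't show that. A next-day transfer probably benefits from dying injected cells stimulating antigen-presenting cells. By about a week, I should expect small lung nodules to trigger naive CD8 cells but generate few effectors, even without nodal spread or continued growth. The compound could keep every node clear and rescue nothing.

Before choosing doses, I need a pilot.

1. I'll transfer labeled naive cells on days 1, 7 and 15, and into unchallenged mice, with identical intervals to harvest. Day 1 serves as the positive control. The decision rests on day 7.

2. I'll repeat this with a stable line that stays out of nodes, since our aggressive line could arrive there before harvest.

3. I'll map invasion on transfer and harvest days by qPCR for a tumor transcript relative to a housekeeping gene. Unchallenged nodes will set the threshold, and spikes of 1 to 1,000 tumor cells will give the sensitivity, ideally about ten per million. Culture outgrowth will confirm it.

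4. I'll stain CD69 at 24 hours, before it fades. Parallel mice will provide intracellular IFNγ at five days, after five hours of peptide restimulation.

5. I'll read these together. Low IFNγ with baseline CD69 suggests ignorance, whereas normal CD69 points to incomplete differentiation. Dye dilution will confirm division, and IL-4, IL-5, IL-9, IL-10 and IL-17 will test for another fate.

If function is already poor in nodes that stay clean, I'll advise against the immune endpoint and suggest nodal tumor burden. That result wouldn't distinguish weak dendritic cell activation from suppressive factors draining in. If function holds until invasion, dosing ahead of invasion is worth testing.

The evidence behind my expectation is narrow, and other groups' findings are mixed, so Friday's recommendation is to run this check first.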